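In ash dieback surveys, it is natural to pool all tagged shoots and expect leafy sprouts on badly damaged trees to be at least as diseased as the rest. That expectation is unsafe. On naturally infected common ash saplings, shoots with more than 20 leaves show less leaf necrosis and much less mortality by the next growing season, an observation resting on a small, unmatched comparison. These vigorous shoots are usually collar sprouts on severely affected saplings.

Ordinary shoots, by contrast, have about four times the odds of dying on trees with dieback as on trees with little or none. Tagging a sprout could therefore lower a damaged tree's shoot scores, although it would not change a health class based on the crown. When vigorous shoots are rare, they barely move the survey average.

A workable way to handle them is as follows.

1. Tag the terminal shoots of two reachable lower branches per sapling, and score crown dieback separately each year.
2. In September, count total leaves, leaves with lesions and leaf scars on each shoot.
3. In the next growing season, score each shoot as living or dead, or as missing if it was girdled below the annual shoot.
4. Leave shoots with more than 20 leaves out of the main analysis, treating that cutoff as a starting value.
5. Report the exclusion, along with those shoots' share of the data, leaf necrosis and mortality.

Why vigorous shoots show less damage is unknown. The gap might reflect when and where they are tagged, for instance as replacements for dead shoots in hot summers with little disease. In that case, adjusting for plot and year would suffice. Reporting their outcomes keeps the information available either way.

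To check a different system, compare vigorous and ordinary shoots within the same plot and year, ideally on the same trees, and fit your model with and without them. Keep them separate if the gap persists, pool them if it clearly vanishes, and report both fits if there are too few to tell.

The pattern applies to Fraxinus excelsior in France, mostly saplings 2–4 m tall, from September to the next growing season. It is untested for weak sprouts, coppice, inoculated shoots, other ash species and longer-term survival, so record vigour in such work without assuming that it protects.

By default, judge tree health from the crown, keep shoots with more than 20 leaves out of the main analysis, and report them separately.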